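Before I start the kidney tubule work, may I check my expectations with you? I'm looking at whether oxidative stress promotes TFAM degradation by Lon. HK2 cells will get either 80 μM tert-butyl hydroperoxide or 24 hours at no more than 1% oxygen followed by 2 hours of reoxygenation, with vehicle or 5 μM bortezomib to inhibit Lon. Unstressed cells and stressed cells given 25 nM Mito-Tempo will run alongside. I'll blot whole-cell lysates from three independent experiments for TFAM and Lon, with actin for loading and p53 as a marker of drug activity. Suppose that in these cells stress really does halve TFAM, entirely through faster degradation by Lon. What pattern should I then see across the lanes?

Let's follow TFAM from synthesis to band. It is made in the cytosol, imported, trimmed and bound to mitochondrial DNA. Under our assumption, stress sends more of it to Lon, which reduces it to peptides the blot won't see. Protected TFAM stays in the mitochondria, and thorough whole-cell lysis recovers it whether or not it is DNA-bound.

Bortezomib also blocks the proteasome, so could that distort the pattern? It might spare some unimported precursor, but that pool is normally small and runs above mature TFAM. It would have to rival half the mature pool to mimic rescue. We have also stipulated that Lon causes all the extra loss, so the drug's dual action limits what rescue alone proves without changing our prediction.

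Could we lose the inhibitor along the way? Peroxides can oxidise boronic acids, but dilute tert-butyl hydroperoxide reacts slowly and cells consume it, so we should retain micromolar drug.

With unstressed vehicle set to 1, we therefore expect TFAM near 0.5 after either stress, returning towards 1 when bortezomib is present throughout. Bortezomib alone should leave it unchanged or slightly raised. Mito-Tempo should also restore it, as far as it suppresses the responsible oxidants. Lon need not change, because faster degradation doesn't require more enzyme, and actin should stay level. Finally, p53 should rise in the bortezomib lanes, and perhaps somewhat with stress, although its rise with the drug reports proteasome inhibition rather than Lon inhibition.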